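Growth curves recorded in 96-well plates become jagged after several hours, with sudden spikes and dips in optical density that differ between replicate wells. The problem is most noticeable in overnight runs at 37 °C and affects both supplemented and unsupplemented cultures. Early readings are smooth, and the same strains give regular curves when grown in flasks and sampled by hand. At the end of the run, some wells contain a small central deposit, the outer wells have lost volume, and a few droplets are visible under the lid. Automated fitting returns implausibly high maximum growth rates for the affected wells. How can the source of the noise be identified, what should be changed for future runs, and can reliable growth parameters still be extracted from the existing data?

The likeliest cause is cells settling or clumping in the light path, with condensation adding spikes and evaporation causing drift at the edges. The smooth flask curves suggest that the cultures themselves are fine.

To separate these effects, read a finished plate as it stands, again without the lid, and once more after gently resuspending the wells without making bubbles. A change on removing the lid implicates condensation, while a change after mixing implicates settling. Noise in uninoculated wells also points to condensation, or to the instrument if it persists with an empty, unlidded plate.

For future runs, use 150 to 200 µL in flat-bottomed wells and shake continuously, preferably double orbital, at the manufacturer's recommended speed. Gentle orbital shaking can gather cells in the centre, so try faster or linear shaking if deposits persist, and average several read positions per well. Prewarm the plate and lid, and keep the top 1 to 2 °C warmer if the reader allows. Otherwise, coat the lid with 0.05% Triton X-100 in 20% ethanol and let it dry under sterile conditions. Fill the outer wells with water, randomise samples across the inner 60, and read every ten minutes. Strains that still clump are best measured in flasks.

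Growth rates and approximate lag times are probably recoverable wherever the smooth readings cover exponential growth. Subtract the blank, plot log OD against time, and fit the straight portion over at least two doublings and six or so points, typically between OD 0.02 and 0.2. Avoid taking the steepest slope between adjacent readings, which turns spikes into high growth rates. A three-point running median handles isolated spikes but cannot repair sustained clumping.

Apply the same exclusion rules to all conditions, dropping wells with substantial evaporation or too short a clean stretch, and check the rates against your flask data. Final OD and area under the curve are unreliable in affected wells and need a rerun.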